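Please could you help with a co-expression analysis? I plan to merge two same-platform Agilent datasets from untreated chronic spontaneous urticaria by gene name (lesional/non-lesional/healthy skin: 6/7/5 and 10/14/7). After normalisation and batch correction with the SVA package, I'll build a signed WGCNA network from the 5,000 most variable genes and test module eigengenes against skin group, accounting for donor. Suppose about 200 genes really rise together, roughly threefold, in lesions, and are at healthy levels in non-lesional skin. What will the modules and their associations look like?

Let's start with what WGCNA sees, which is probe intensities varying together across 49 samples. A threefold rise is about 1.6 log2 units, and with 16 lesional samples it contributes a variance of about 0.55 per gene. If we assume a residual standard deviation of roughly 0.5, our genes correlate at around 0.7 and should comfortably make the top 5,000.

Could leftover study differences hide or imitate that? To imitate it, study would have to track skin group, but lesions make up 6 of 18 samples in one dataset and 10 of 31 in the other, almost identical fractions. To hide it, the residue would have to rival a threefold change, which is unlikely on one platform after correcting each gene for batch. If there were no lesional signal, we might still see technical modules, but they would not consistently separate lesions from other skin within both studies.

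We should therefore expect one module holding most of the 200 genes, perhaps with some correlated neighbours. Its eigengene will be high in lesions and similarly low in non-lesional and healthy skin, with a lesion correlation of roughly 0.8 or more. Accounting for donor, lesional versus non-lesional and lesional versus healthy should both be clearly significant, while non-lesional versus healthy should be near zero. A one-versus-rest heatmap will show negative correlations for both other groups, simply because the rest includes lesions. Other modules will reflect background variation, such as donor or biopsy composition, and should show little association with skin group.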